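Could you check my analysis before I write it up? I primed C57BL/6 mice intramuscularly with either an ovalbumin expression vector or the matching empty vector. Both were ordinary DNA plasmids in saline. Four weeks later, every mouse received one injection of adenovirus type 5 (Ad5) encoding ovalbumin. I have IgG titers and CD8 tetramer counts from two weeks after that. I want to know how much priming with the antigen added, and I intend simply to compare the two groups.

Your comparison is sound. An empty-vector control causes trouble when the first injection is Ad5 and the later vaccine uses Ad5 too. Mice then develop immunity to the carrier, which usually weakens antibody and CD8 responses to its encoded antigen. The control sinks, the prime looks too good, and you need a buffer-first group as the main comparator.

Your first injections were plasmids, with no adenoviral particles. Both groups met Ad5 for the first time at week four, so neither had been immunized against it.

Go ahead as planned. Take log10 of each titer, subtract the empty-plasmid mean from the ovalbumin-plasmid mean, and calculate a two-sided 95% confidence interval. Raise ten to the difference and to each limit to report the fold gain. Analyze the tetramer counts separately, and flag any values below detection. The empty plasmid matches the DNA exposure, which suits your question about the antigen.

If you later give Ad5 twice, check the carrier's effect yourself by comparing empty-Ad5-first with buffer-first mice, since laboratories report mixed results.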